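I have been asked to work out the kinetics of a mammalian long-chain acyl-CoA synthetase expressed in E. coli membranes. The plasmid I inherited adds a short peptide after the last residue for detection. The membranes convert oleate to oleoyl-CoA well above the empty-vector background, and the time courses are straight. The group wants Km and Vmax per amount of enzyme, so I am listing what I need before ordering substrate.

I should move the tag to the N-terminus and leave the C-terminus native. A short C-terminal tag can cost human ACSL6 roughly 90% of its activity per enzyme relative to an N-terminal tag, probably by hindering closure of the small C-terminal domain. My straight time courses cannot exclude that, since a slowed enzyme gives them too.

I will encode a start codon, six histidines, a short linker and the entire protein, followed immediately by a stop. I also need untagged enzyme, empty vector and the inherited construct, each in its own culture.

One antibody against the synthetase itself will quantify them all, counting monomer and dimer bands. I will hold Triton X-100 near 0.1 mM, titrate ATP within 1–20 mM and stay below 20% conversion. Then I can fit (sample rate − empty-vector rate) / enzyme amount against oleate concentration.

Results are mixed between labs, so this comparison must tell me whether my enzyme suffers at all. Even the N-terminal tag needs checking. Wherever tagged and untagged parameters disagree, I will report the untagged ones.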